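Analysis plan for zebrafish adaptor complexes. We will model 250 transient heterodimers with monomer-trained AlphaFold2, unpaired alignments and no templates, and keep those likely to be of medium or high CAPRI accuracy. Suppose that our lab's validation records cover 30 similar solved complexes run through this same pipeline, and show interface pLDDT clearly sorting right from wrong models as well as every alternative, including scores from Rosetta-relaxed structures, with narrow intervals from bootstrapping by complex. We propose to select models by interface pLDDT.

Interface pLDDT will be the filter, as proposed. For pooled transient heterodimers modelled in this way, the default would be cross-interface binding energy after constrained relaxation, which generally separates near-native from incorrect models better than confidence does. Results differ between labs, however, so each group should check that advantage on similar complexes of known structure and use a simpler score if it clearly does as well. Our validation records are that check. They cover the same pipeline and the same kind of complex, and they support the simpler score, whatever the reason for the tie.

1. We will generate all models with the settings used for validation, so that the comparison continues to apply.

2. For each model, we will identify every residue within 4 Å of the other chain and take the mean pLDDT of those residues. Models without contacts will score zero. We will not substitute whole-model pLDDT, because a wrong pose usually contains well-folded chains.

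3. We will set the threshold on the existing validation models, counting medium and high CAPRI grades as successes and incorrect grades as failures. We will first try accepting values above 84, and adjust this if it admits too many wrong models or loses too many good ones.

4. We will fix the threshold before inspecting the zebrafish predictions. Where a pair has five models, we will choose its representative by pTM and apply the threshold to that model, using the same selection rule in step 3.

5. We will report each score, the threshold and the validation comparison. Passing will be described as support for a pose, without any claim that it demonstrates binding.

6. A change of predictor or type of complex will trigger a fresh comparison. For the present project, we will omit Rosetta rescoring and retain the models that pass the interface pLDDT threshold.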